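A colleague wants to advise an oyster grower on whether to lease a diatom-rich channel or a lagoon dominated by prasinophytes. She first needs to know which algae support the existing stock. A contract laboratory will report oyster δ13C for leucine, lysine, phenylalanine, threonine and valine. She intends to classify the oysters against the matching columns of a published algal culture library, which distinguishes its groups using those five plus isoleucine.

The lease advice rests on a pair that five amino acids may not resolve. Diatoms and prasinophytes overlap in one culture library once isoleucine is omitted, possibly because it carries a distinction the rest cannot, and the classifier labels samples anyway.

She should fit her library on six and on five, each time subtracting every sample's mean over that panel, and compare cross-validated diatom–prasinophyte errors. If the pair stays distinct, she can proceed. If it blurs, she should order isoleucine and centre oysters and cultures over all six before recommending either lease.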